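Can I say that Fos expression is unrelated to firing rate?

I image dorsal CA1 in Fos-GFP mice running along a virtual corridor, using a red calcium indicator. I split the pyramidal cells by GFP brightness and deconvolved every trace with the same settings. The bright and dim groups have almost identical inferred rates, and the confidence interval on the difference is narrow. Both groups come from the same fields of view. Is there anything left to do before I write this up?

Yes, because your result hints that the bright cells fire more, or in a different pattern. In slices, Fos-induced CA1 pyramidal cells give smaller calcium transients per action potential than non-induced cells, although their kinetics and intrinsic electrophysiology are similar. Shared settings therefore probably undercount their spikes, and a narrow interval only makes a biased estimate precise.

To measure the bias, image neighbouring bright and dim cells in current clamp, with your own indicator and expression method. Trigger known spike counts, including bursts. Calculate g as integrated ΔF/F per spike in bright cells divided by that in dim cells. If responses are roughly linear, divide your bright-to-dim ratio of integrated ΔF/F per second by g, carrying uncertainty across animals. With equal signals, a hypothetical g of 0.83 would mean about 20% more spikes.

The evidence is limited to slices from young mice of one reporter line. If you cannot calibrate, write: "Inferred rates were comparable, but Fos-high cells may fire more, since Fos-induced cells have smaller spike-evoked calcium transients ex vivo."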